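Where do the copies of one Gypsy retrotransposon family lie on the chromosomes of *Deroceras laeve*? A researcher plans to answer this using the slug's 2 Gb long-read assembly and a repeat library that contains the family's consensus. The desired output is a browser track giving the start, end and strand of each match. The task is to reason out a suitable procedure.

Run RepeatMasker with the existing library and extract the hits assigned to that family. This follows from how the copies originate.

A Gypsy element spreads by inserting copies at new sites. These accumulate mutations and deletions, but many remain recognizably similar to the family consensus. Aligning that consensus to the assembly therefore locates them, and RepeatMasker performs exactly this alignment. Using the whole library lets related families compete for each match.

A different argument would apply to total repeat content, which requires every kind of repeat to be detected. In this slug, the library workflow misses most tandem sequence, and a total needs a separate Tandem Repeats Finder search, which adds over a quarter of the assembly. Here, however, the target is the set of matches to one consensus already in hand. A tandem search assigns no family identities and would add nothing to that set.

Filter the RepeatMasker output by family name, convert the chromosome, start, end and strand fields to BED format, and load the track.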